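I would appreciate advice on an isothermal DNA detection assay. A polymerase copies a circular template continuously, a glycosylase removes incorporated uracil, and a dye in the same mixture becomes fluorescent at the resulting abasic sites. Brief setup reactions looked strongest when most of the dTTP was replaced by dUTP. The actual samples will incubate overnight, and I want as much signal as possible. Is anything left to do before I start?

Your setup reactions were brief, but your samples will run overnight, and the best dUTP fraction can reverse between those times. Uracil-rich reactions lead for roughly 100 minutes, whereas those below about 2% tend to end brighter. Make dUTP 0, 0.5, 1, 2, 10 and 100% of a fixed dUTP plus dTTP pool, and follow fluorescence all night. Subtract the zero control and choose at your real endpoint. Expect something near 1%, but trust the measurement, because these figures may shift with your circle and dye.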